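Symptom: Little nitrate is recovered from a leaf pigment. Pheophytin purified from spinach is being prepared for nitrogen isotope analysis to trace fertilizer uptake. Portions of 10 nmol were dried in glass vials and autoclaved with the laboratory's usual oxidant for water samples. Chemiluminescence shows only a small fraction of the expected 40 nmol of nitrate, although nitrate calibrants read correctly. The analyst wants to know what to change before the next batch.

A quick diagnosis of "insoluble pigment, load more" overlooks the reagent, and partial conversion can bias δ15N. Even dried vanadyl octaethylporphine, which is very hydrophobic, oxidizes almost completely in strongly alkaline persulfate without ultraviolet pretreatment.

Check the hydroxide first. As 0.05 M persulfate decomposes, it consumes about 0.1 M hydroxide, so a weakly basic oxidant has little to spare. This is the suspected cause of poor recovery, though the mechanism is unproven.

Remake the oxidant with 1.35 g of recrystallized potassium persulfate and 2.0 g of sodium hydroxide per 100 mL. Add about 1 mL to fully dried pigment in a combusted vial, cap tightly, and autoclave for 55 minutes at 120°C. Include blanks and the vanadyl standard. Recovery is blank-corrected nitrate divided by four times the moles of pigment.

Complete conversion without irradiation is not established for leaf extracts. Give yours six hours of ultraviolet light in dichloromethane before drying, and digest unexposed splits alongside. Drop the exposure only when both recovery and δ15N agree.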